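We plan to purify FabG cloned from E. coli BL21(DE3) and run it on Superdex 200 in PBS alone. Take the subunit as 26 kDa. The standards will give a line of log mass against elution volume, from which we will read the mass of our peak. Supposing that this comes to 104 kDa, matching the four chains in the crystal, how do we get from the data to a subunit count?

Elution reflects access to pores, so 104/26 = 4 holds only if FabG follows the standards' relation between elution and mass. Unreduced DE3 FabG does not. It is mostly hexamer, 6 × 26 = 156 kDa, dependent on a disulfide requiring this strain's Cys167. Why it elutes a third low remains unsettled. The numerator must therefore be a directly measured mass. Confirm Cys167 in your clone and run SDS-PAGE with and without reductant. Then obtain masses, with and without DTT, by mass photometry near 100 nM and native mass spectrometry across 0.15–40 µM. Divide each by 26 kDa and report those counts.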